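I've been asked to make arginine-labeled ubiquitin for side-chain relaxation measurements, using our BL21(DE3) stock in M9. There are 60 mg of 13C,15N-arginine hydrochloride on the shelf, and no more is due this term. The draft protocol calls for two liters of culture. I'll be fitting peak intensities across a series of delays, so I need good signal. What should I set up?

Dividing by 1.2 gives me 50 mg of free arginine, or just 25 mg/L in two liters. That would waste it. In this system, incorporation is poor up to around 40 mg/L and only becomes high at 80–120 mg/L. My first move should be to cut the volume and accept less protein.

Other labs' results are mixed, so I want my own numbers. Duplicate 10 mL cultures at 0, 40, 80 and 120 mg/L will take 4.8 mg of free arginine. I'll feed at an OD600 of 0.6, add 1 mM IPTG half an hour later, and harvest after three hours. Peptide mass spectrometry against the unfed control will give the labeled fraction, which I expect to fall short of complete.

Spermidine or ornithine sometimes helps, but the gain is too uncertain to justify two liters.

That leaves about 45 mg, enough for 375 mL at 120 mg/L or about 560 mL at 80 mg/L. I'll plan on 375 mL, and go larger only if the pilot shows that a lower dose labels well enough.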